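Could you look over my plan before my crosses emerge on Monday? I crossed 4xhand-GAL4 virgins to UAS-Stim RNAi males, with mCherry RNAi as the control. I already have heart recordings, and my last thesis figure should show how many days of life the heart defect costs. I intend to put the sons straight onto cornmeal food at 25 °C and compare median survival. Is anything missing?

Add one step on Monday: remove both wings from every male on the day he emerges, including the mCherry controls.

Your driver is also active in the wing hearts, which is probably why using it against Stim or Orai produces blistered or torn wings. Such flies may get stuck in food. Your controls will have healthy wings, so expect an intact comparison to overstate the cardiac cost about 2.5-fold.

Note each fly's wing condition, then snip near the hinges with spring scissors under brief, matched CO₂. Avoid the halteres, legs and thorax. After recovery, house at most ten per vial, and count deaths at each transfer, every three days. Aim for three or more independent cohorts of roughly 30 per genotype.

For your figure, subtract the clipped knockdown Kaplan–Meier median from the clipped control median in each cohort. Set up tinC-GAL4 crosses too, since they leave wings normal and should give a similar gap.

Trapping is unproven and the inflation is only roughly known, so keep unclipped siblings and log stuck flies.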